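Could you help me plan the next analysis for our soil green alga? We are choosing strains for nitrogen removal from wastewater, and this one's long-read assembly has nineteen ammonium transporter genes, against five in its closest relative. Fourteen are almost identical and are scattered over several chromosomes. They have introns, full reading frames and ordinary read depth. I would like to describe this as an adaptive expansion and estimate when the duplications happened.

First find out what was repeated. Those fourteen could be one gene inside a large DNA virus integrated fourteen times, which introns, intact frames and normal depth cannot exclude. Align their flanks. If similarity continues through neighboring genes, extend a consensus to both ends, allowing hundreds of kilobases, and search it for viral polymerase and capsid genes using protein profiles. Map it back, and divide total nonoverlapping matched length by consensus length. A result near fourteen is suggestive, but confirm that each gene lies inside. Report virus-borne copies separately, and date only host duplications.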